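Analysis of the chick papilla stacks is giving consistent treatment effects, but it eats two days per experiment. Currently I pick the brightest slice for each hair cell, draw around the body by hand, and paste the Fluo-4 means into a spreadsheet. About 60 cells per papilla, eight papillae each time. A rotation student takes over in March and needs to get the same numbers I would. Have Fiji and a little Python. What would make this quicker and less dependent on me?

I'd automate the outlining with Cellpose and the measurements with a short Python script, leaving the student only to check the outlines. Once set up, that should take an hour or two of attention per experiment.

If you load with Fluo-4 AM, change the brightest-slice rule first. It favours the zone beneath the cuticular plate, where organelles appear to trap dye that stays bright when transduction stops, so your effects may be consistent but underestimated. Measure the basal half instead.

1. Choose three or four experiments you've already analysed as a reference set, covering both treatments and some poor stacks. Keep one aside for the final test. Plot intensity from bundle to base in several control and treated cells to see how far the apical puncta reach.
2. Export the stacks as TIFFs with a Fiji batch macro, preserving bit depth and using coded filenames for blinding.
3. Run Cellpose on each slice, supplying your typical cell diameter, and link outlines through depth with a stitch threshold of about 0.3 to 0.5. Use a structural channel if you have one, since segmenting on Fluo-4 can miss dim cells. If outlines are poor, correct five to ten images in its interface and retrain.
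4. Use scikit-image to measure each cell's mean in the raw data, from halfway down its long axis to just inside the basal pole. Start lower if puncta reach further, using one rule for all groups. Also save the brightest-slice mean for comparison with your old numbers, ignoring tiny outlines at the cell's top and bottom.
5. Write one CSV containing papilla, cell, slices, area, both means, background and saturated pixel count, and save numbered overlays for review.
6. Plot automated against manual brightest-slice values for the held-back experiment. A small constant offset is fine, provided the treatment effect agrees and missed cells aren't concentrated in one group. Basal values may show a larger effect, so rerun old stacks before pooling results.

Then freeze the model and software versions, and write a one-page protocol with pictures of accepted and rejected cells. Specify the position along the papilla, because hair cells vary along it, and keep the papilla as your statistical replicate. Have the student analyse one old experiment blind before taking over.

If Cellpose struggles with the packed cells, use a Fiji macro in which you click the centre of each cell's basal half and it measures a fixed circle through the neighbouring slices. That takes an afternoon to write and removes most of the drawing.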